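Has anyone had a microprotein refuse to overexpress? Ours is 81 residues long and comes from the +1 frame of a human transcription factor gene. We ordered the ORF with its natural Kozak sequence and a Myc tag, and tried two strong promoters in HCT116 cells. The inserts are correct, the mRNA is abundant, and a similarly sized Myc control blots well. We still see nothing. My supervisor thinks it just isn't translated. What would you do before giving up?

I would put back the sequence that normally precedes it. A stronger promoter supplies more RNA, but that achieves little if ribosomes run past your AUG. Recognition can depend on native sequence hundreds of bases long, and including it can pay off even when it introduces competing starts.

Begin with three constructs: your present insert, one extended to the 5′ end of the transcript that carries your ORF, and an extended one with every upstream AUG mutated. The intact extension is the one for studying regulation. The mutated extension is the one to try for maximum protein, since AUGs remain repressive within any given leader.

Next, compare their protein and mRNA in HCT116 using the delivery method you actually need. This choice can change the answer. Plasmids may show a clear benefit from the extension, transfected mRNA a lesser one, and cell-free reactions a penalty. An extract will give you a handy size standard, but success there doesn't establish expression in cells.

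Those are the essential experiments. To see whether skipping explains the difference, tag the product of a later, out-of-frame AUG. At comparable RNA levels, a skipped start gives less microprotein and more of that product. Use identical 3′ sequences throughout, as adding the tagged region can change expression by itself.

Then look again at the AUG-free extension. If it expresses, reinitiation after an upstream ORF is unnecessary, whatever the endogenous message does.

To find out whether length alone suffices, try unrelated sequence without AUGs, matched for length and GC content. It could reduce skipping without recovering yield, so measure both. Follow with successive 5′ truncations of the native leader, allowing for a gradual decline.

Finally, knock out your ORF's own AUG and confirm that the band goes away.

This advice rests on very little published ground, and the mechanism is unresolved. Plenty of small ORFs work unaided, but I wouldn't call yours untranslated before running that first comparison.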